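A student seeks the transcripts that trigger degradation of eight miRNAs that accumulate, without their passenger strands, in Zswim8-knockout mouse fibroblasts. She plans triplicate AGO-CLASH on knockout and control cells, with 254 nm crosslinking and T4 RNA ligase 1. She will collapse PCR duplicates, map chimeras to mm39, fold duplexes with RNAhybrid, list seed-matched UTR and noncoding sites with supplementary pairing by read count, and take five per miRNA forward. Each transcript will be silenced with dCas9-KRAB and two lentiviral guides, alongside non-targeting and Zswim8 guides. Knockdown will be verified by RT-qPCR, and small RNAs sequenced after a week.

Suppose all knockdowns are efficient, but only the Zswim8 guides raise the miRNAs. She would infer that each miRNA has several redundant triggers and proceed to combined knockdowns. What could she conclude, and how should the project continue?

Accumulation of these miRNAs without their passenger strands argues against increased transcription or processing and fits target-directed degradation. The response to Zswim8 guides shows that the silencing system works and that a week is long enough to see accumulation. With efficient knockdown by two guides, it is also unlikely that residual transcript explains every negative result. She could reasonably conclude that none of the tested transcripts is individually responsible for most of the degradation.

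Redundancy, however, is only one explanation, and combining these knockdowns makes sense only if the shortlist contains the triggers. Chimera counts largely reflect transcript abundance, site occupancy and ligation efficiency. Ordinary targets often have a seed match with some supplementary pairing, so abundant ones could easily fill all five places, though labs report mixed results on whether chimera abundance is a poor guide to triggers. A real trigger can be scarce, because it survives to destroy many miRNA molecules in succession. Its more distinctive features are usually extensive pairing to the miRNA's 3′ end, a central mismatch or bulge, and complexes that persist when ZSWIM8 is absent. Her ranking uses neither the extent of that pairing nor the comparison between knockout and control. It also excludes coding regions, where a trigger site could lie.

Some miRNAs may well have several triggers, but removing a substantial contributor should often produce a partial rise. Seeing nothing for all eight is more simply explained by a shared selection problem. I am fairly confident that missed triggers are the greater risk, although these data cannot exclude redundancy.

She should postpone the combined knockdowns and make one change, which is to rebuild the shortlist from her existing CLASH data. She should rank sites across whole transcripts by extensive 3′ pairing and enrichment in knockout cells, normalising to each miRNA's total chimeras so that its increased abundance does not make every target look enriched. The new candidates can then go individually through the same knockdown assay.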